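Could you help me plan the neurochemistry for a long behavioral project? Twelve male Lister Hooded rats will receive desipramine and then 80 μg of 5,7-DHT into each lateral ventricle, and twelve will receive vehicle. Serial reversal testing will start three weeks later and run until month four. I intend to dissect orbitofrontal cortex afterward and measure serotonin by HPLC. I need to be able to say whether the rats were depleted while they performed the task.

Your plan to assay at the end is sound. The timing becomes a problem when small doses of 5,7-DHT go directly into orbitofrontal cortex. Serotonin there falls by about four fifths at three weeks, yet can look normal beyond three months, even in rats that were impaired. Those experiments call for extra animals collected as testing starts. You are infusing 80 μg per side into the ventricles, which leaves depletion profound when testing ends, so your behavioral rats can supply their own verification.

1. Randomize rats to lesion or sham, and mix the groups across surgery days. Give both the same desipramine pretreatment, anesthesia, analgesia, feeding and training.

2. Write down your criterion for an adequate lesion before anyone sees the behavioral results.

3. Complete the reversals, then collect all brains promptly, alternating between groups at a similar time of day.

4. Dissect orbitofrontal cortex on a cold surface using fixed landmarks. Weigh and freeze the samples, and store them at −80 °C.

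5. Run coded samples against serotonin standards, with both groups represented in every HPLC batch. Express content per milligram of tissue.

6. Calculate percentage depletion as 100 × (1 − lesion mean / sham mean), and report a confidence interval. Take the denominator from sham orbitofrontal cortex. Another region of a lesioned brain cannot serve as the control, since ventricular infusion acts widely.

7. Calculate each lesioned rat's depletion against the same sham mean, and apply your criterion while blind to performance. A normal value is unexpected with this route and dose, so check the sample and the surgical record, and treat a confirmed normal value as a failed lesion.

Go ahead with your 24 rats and one tissue collection after the last reversal.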